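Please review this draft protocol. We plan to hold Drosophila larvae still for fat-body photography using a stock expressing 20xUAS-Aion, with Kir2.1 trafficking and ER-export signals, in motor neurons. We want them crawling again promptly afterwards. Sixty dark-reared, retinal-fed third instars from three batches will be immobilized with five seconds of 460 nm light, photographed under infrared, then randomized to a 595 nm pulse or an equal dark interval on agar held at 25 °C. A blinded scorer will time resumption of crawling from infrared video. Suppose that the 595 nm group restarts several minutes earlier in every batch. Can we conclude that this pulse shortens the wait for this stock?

The claim to be tested is that the 595 nm pulse shortens the time to crawling in this stock. Aion is a long-lived, light-gated anion channel, so brief blue illumination can plausibly silence motor neurons for minutes, and orange light is intended to close it. Whether closure works well with these trafficking signals in larvae might be uncertain beforehand, but the experiment measures recovery directly in the stock that will be used.

Differences in expression, retinal uptake or larval age could alter the duration of paralysis. However, randomization follows immobilization and photography, so these should not systematically favour either arm. With about thirty larvae per arm and a difference of several minutes recurring in all three batches, chance or one unusual batch is a poor explanation. Spontaneous recovery is covered by the equal dark interval, and scorer expectation by blinding. Infrared illumination is common to both arms and lies well outside the range that effectively drives the channel.

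The pulse might also warm the larvae or arouse them visually. Agar held at 25 °C limits warming, and larval photoreceptors respond weakly at 595 nm. More decisively, either effect would still be a way in which the pulse shortened the wait. Separating these routes from channel closure would matter for a claim about Aion's photocycle, but the practical claim does not depend on the mechanism.

The supposed result would therefore support the conclusion that the pulse shortens the wait for this stock under these conditions, with little risk of a misleading attribution. The protocol can go ahead as drafted.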